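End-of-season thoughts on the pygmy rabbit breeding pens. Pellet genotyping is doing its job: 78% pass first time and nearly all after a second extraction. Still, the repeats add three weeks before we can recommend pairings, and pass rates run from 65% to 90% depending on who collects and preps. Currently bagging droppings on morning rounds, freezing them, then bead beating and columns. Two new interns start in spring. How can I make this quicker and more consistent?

I'd standardise collection and prep around your best person's method, and stop waiting for failures before starting the second extraction. Since nearly everything passes eventually, the pellets are mostly adequate, and the spread between people suggests handling is where you can gain.

First find out which step matters. Have your highest and lowest scorers each collect from the same ten or so pens, then split each sample so both prep it. If results follow the collector, look at pellet freshness and time to freezing. If they follow the prepper, look at input amount, beating time and ethanol carryover. Check your records too, in case someone simply gets the sunnier pens or the kits.

For collection, clear a tray or patch the evening before so pellets are of known age, avoid any soaked in urine, and put them straight on ice in two tubes. For prep, compare bead beating with a surface wash on about twenty split samples. Rabbit cells are mostly on the outside, and grinding releases plant material and inhibitors. Try washing at the pen, before freezing: shake three or four intact pellets in your kit's starting volume of lysis buffer, remove them and freeze the liquid, then take it through proteinase K and your usual columns. Soaking alone recovers much less, so give everyone the same shaking time and force. Washing can improve both call rates and consistency with pellets under about two hours old, but is less certain for rabbits and overnight droppings, so include both fresh and overnight ones. Switch if it matches or beats your current pass rate.

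To recover the three weeks, extract both tubes up front for animals awaiting pairing and genotype them in the same run. If that costs too much, screen extracts with a rabbit qPCR and redo weak ones the next day, setting the cutoff from past passes and failures. That is the better choice when genotyping is outsourced or expensive. If animals are already handled for tagging or health checks, an ear punch then would avoid most repeats altogether.

Give the interns a one-page protocol with photos of acceptable pellets, and have each pass about 18 of 20 samples from known animals before working alone. Keep logging collector and prepper separately so any drift shows early.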